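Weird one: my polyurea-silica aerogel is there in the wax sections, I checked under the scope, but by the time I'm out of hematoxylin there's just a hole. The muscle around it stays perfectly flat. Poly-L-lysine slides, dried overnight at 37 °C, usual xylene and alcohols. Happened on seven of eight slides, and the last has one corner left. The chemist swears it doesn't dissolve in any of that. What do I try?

The aerogel is almost certainly floating off, so switch to glass slides coated with egg albumin. It grips poly-L-lysine poorly, and silane and Superfrost too, so once the wax goes, nothing holds it. That surviving corner fits. Albumin can hold it through H&E and coverslipping, perhaps by gluing down a stiff slice that barely touches the glass.

I'd try these in order:

1. Improve the bond. Recut onto a thin smear of Mayer's egg albumin, using plain distilled water in the bath. Cut at 5 µm, with spares, drain upright, dry overnight, then bake for an hour at 60 °C. Retention isn't guaranteed, so stain a trial slide before the batch. Chrome alum gelatin is another adhesive to try.
2. Stain gently. Keep slides flat, pipette solutions beside the section, and avoid running water. Use progressive Mayer's hematoxylin, skipping acid alcohol and ammonia.
3. If it still lifts, coat it. After xylene and absolute alcohol, cover with 0.5% celloidin in equal parts ether and ethanol in a fume hood. Briefly air dry, harden in 70% alcohol for five minutes, and continue.

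Check one slide after every bath with the condenser closed down, since unstained aerogel can be nearly invisible. Loss in the lower alcohols or water should respond to celloidin. Loss in xylene comes before the celloidin, so if albumin doesn't prevent it, use tape transfer, or resin embedding for future samples. An offcut soaked in each reagent will test the chemist's claim.

Photograph sections before dewaxing, and keep the slides with holes. They still show the surrounding tissue, though cells attached to the aerogel may have left with it.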